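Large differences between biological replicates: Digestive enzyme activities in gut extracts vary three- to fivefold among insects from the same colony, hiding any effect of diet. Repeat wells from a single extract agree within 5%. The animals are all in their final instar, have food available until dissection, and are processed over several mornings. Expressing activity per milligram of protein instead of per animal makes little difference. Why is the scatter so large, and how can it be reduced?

The likeliest cause is physiological age within the final instar. Digestive activity commonly rises after the molt, peaks during feeding and falls steeply before the next molt or pupation, which can easily produce a fivefold range. Collect newly molted animals daily, assign them randomly to diets and dissect at a fixed age in the middle of the feeding phase, recording sex and mass.

Next comes recent feeding, since having food available doesn't mean that they have eaten. Dissect within the same one or two hours of the light cycle. If gut fullness still varies, try a fast of a few hours, followed by an observed meal and a fixed interval before dissection.

Extraction may also contribute, because repeat wells test only the assay. Take the same gut region, consistently keep or remove its contents, reject leaking guts and homogenize on ice. Freeze single-use aliquots, and include every diet on each morning and plate.

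To separate these, plot existing activities against morning and body mass, if recorded. Clustering by morning suggests handling or cohort differences, while a trend with mass suggests age. Then compare about ten staged animals with ten unstaged ones, scoring gut fullness. Report activity per gut with mass as a covariate, since dietary protein distorts activity per milligram.

If scatter persists, analyze log activities with morning as a block, and use the pilot variance to set your sample size.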